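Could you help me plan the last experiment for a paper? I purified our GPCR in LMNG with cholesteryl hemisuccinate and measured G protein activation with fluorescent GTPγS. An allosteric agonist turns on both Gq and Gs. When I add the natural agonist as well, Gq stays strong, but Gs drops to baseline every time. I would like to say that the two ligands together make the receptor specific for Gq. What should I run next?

Run the comparison in lipid before making that claim. Detergent can remove one coupling under one ligand condition while sparing everything else, even with cholesteryl hemisuccinate present.

Put some of the same preparation into 12% DMPC:CHAPSO bicelles (2.8:1). Assay both G proteins with no ligand, each agonist and the pair, comparing responses with their ligand-free baselines in bicelles. If Gs returns with the pair, report a loss that depends on the environment. If it stays absent there and in cells, selectivity is supported. Evidence for this detergent effect is narrow, so either outcome is possible.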